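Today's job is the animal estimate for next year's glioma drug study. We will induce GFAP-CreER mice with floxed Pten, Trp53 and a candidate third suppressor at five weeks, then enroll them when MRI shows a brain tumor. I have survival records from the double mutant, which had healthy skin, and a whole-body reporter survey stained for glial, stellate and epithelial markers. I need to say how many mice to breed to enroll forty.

First I need CD31 staining on reporter skin, because another tumor could remove mice before enrollment. GFAP-CreER can hit a few endothelial cells, which our panel cannot identify. Healthy double-mutant skin settles nothing: a permissive third loss, such as Ptpn12, can take angiosarcoma from absent to nearly universal. That is established for only one line, so I must measure ours.

I will use our induction regimen and uninduced controls, starting with head, extremity and perianal skin, then mediastinum and the other organs. I will find vessels first and check them for reporter, using confocal stacks and ERG to exclude neighboring cells and PROX1 to distinguish lymphatics. No positives among about 3,000 endothelial cells per site, across sections and mice, would put labeling below roughly 0.1%.

The number to induce is forty divided by the fraction reaching enrollment. If vessels are labeled, I cannot predict that fraction from our records. I will co-stain CD31 and Cre, age a small triple-mutant pilot, and check for dark skin lesions before committing to a breeding number.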